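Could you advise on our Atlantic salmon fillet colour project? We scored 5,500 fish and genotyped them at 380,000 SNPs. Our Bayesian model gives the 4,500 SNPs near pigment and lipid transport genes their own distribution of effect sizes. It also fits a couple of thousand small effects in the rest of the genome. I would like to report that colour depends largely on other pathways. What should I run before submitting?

Most people would first run extra chains and see whether the counts agree. That checks convergence, but every chain can misplace effects in the same way. In models like BayesRC, a huge background class offers many linked substitutes for each weak causal variant. Even a complete gene set can lose anywhere from a small share to most of its fitted effects this way. Your pattern could reflect that leakage, other pathways or both.

The deciding step is a simulation on your own fish. Keep their genotypes and your two classes, and generate colour scores at your estimated heritability, drawing causal variants only from the 4,500 candidates. Repeat with a quarter, half and three quarters drawn from elsewhere. Refit replicates of each, and compare mean counts by class and effect-size component with the real ones.

Report all the scenarios that fit. If candidates alone reproduce your table, the counts cannot support your claim, although other pathways remain possible. If only scenarios with mostly outside causes reproduce it, you have evidence for your interpretation.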